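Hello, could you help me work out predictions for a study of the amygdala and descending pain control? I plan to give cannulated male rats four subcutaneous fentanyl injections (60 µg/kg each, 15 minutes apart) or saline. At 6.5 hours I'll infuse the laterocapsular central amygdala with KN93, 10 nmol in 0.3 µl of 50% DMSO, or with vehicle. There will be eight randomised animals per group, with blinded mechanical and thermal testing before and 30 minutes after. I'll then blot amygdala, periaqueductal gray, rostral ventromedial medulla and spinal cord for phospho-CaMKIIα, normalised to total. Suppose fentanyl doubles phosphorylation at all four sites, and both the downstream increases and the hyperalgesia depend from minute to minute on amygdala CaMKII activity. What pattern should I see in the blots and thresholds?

If amygdala CaMKII continuously drives the downstream changes, inhibiting it should let phosphatases reduce phosphorylation locally and along the pathway, plausibly within 30 minutes.

Your infusate is about 33 mM, so even after considerable dilution KN93 could block ion channels. Quieting amygdala output that way could mimic kinase inhibition. This doesn't alter the prediction under your assumption, but to infer the kinase's role from the results, you would need a fentanyl group given the inactive analogue KN92, which should behave like vehicle.

Before infusion, expect both fentanyl groups to have lower mechanical thresholds and shorter thermal latencies than saline rats. After vehicle, they should remain hyperalgesic, with phospho/total CaMKIIα about twice control at all four sites. Saline rats given KN93 should show little behavioural change, although basal amygdala phosphorylation may dip.

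In fentanyl rats given KN93, both behavioural measures should recover towards baseline, and phosphorylation should fall from twofold towards control in the amygdala, periaqueductal gray, medulla and spinal cord alike, with total CaMKIIα unchanged.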